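A microscopist naturally assumes that a cell which looks normal is moving normally. In fly pupae, however, the actin marker GMA-GFP changes the speed of fat cells, for unknown reasons, without visibly disturbing them. Tracking nuclei in animals with and without the marker exposes the effect.

Normal timing is no better a guarantee. HeLa cells stained with SiR-actin may divide on schedule while their outlines bulge, probably because the dye stiffens the actin network by stabilising its filaments. Either probe can pass an obvious quality check while changing the quantity of interest.

**Worked case**

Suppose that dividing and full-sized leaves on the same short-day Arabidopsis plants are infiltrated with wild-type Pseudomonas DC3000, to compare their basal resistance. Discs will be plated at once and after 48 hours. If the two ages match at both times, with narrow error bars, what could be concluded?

The bacterium is the probe, and matching inocula and tight errors are the reassuring checks. Neither shows that defence was left undisturbed. DC3000 secretes coronatine, which probably dampens salicylic acid defences within the leaf. An advantage held by older leaves could thus be erased, and mistaken for one that never existed.

The result would establish only equal growth of that strain. Such a tie can coexist with greater growth of a coronatine-deficient mutant in young leaves, although results differ among laboratories and need local confirmation. Infiltrate the mutant alongside its parent at OD600 0.0002, in three independent experiments. For each strain, subtract mean log₁₀ CFU/cm² in mature leaves from that in young leaves. A positive difference for the mutant alone, supported by an age × strain interaction, would indicate extra resistance in mature leaves that the wild type overcomes.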